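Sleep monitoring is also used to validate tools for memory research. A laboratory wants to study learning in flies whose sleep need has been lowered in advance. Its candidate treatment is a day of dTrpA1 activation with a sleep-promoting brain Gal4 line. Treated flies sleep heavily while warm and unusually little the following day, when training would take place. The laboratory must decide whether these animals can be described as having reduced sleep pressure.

That description is premature. Many brain drivers also label the ventral nerve cord, whose neurons may cause the later wakefulness even when brain neurons induce the sleep. Parental controls cannot separate these sources. Repeat the treatment with and without tsh-Gal80, confirming by imaging that cord expression disappears and target expression remains. For each day separately, subtract the controls' change from baseline from the treated flies' change, and test whether Gal80 alters the result. If comparable induction survives without the later drop, the drop should not be called homeostatic. If both survive, homeostasis remains possible but unproven.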